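Counting integrated HIV DNA in T cells is meant to tell you how well a drug blocks integration. Wait a week, though, and untreated cultures lose copies, probably because cells expressing virus fall behind. If the drug also silences the virus, treated cultures keep theirs, and its benefit seems to vanish. Any census taken after growth favours whoever carried the lightest load.

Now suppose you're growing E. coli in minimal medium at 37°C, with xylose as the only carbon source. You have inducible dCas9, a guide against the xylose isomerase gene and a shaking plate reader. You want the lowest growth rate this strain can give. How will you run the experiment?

Notice that success slows a cell down. Your well-repressed bacteria are like the virus-expressing T cells, and their poorly repressed sisters can outbreed them. Induce during lag, and those sisters might found most of the culture. You'd underrate your guide.

So don't assume that sooner means stronger. In one Pseudomonas system, inducing after growth begins gives almost twice the slowdown. The mechanism isn't established, and for E. coli you must check. Read every fifteen minutes, and add inducer when log OD starts climbing in a straight line. Leave over three doublings before the plateau, because the old enzyme has to be diluted. Alongside, run wells induced at inoculation and induced non-targeting controls, and compare the slowest rates reached before the xylose runs low.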